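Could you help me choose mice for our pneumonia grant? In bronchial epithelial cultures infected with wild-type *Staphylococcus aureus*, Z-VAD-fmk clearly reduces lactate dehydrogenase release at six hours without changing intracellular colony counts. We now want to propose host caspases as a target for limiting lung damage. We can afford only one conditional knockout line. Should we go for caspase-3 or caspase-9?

Hold the order. Z-VAD-fmk also inhibits staphopain A, a bacterial protease that promotes apoptosis-like epithelial death, so your protection may not come from caspases. Early colony counts would miss this, and its contribution inside cells is unknown.

First compare drug and vehicle using wild-type, staphopain A-deficient and complemented bacteria, sampling until the mutant causes measurable lysis. Persisting protection implies another target. Lost protection fits either direct inhibition or downstream caspases. Then knock out your candidate caspases in culture, and buy a line only if the corresponding knockout protects.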